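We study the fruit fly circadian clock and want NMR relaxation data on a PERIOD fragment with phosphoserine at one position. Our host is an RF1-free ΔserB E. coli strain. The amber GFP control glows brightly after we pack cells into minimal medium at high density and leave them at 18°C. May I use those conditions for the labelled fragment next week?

That glow arises whenever any amino acid fills the amber position. Without RF1, near-cognate tRNAs readily supply wrong ones, and under your conditions most product may lack phosphate.

Switch to warm, sparse growth. Inoculate labelled Celtone complete directly with a hundredth volume of non-inducing preculture, skip the concentration step, and induce with 1 mM IPTG around OD600 0.7. Keep 37°C unless solubility forces you towards 25°C.

This approach has limited validation, so first try your fragment without isotopes. Choose conditions by the proportion of purified protein shifted on Phos-tag, aiming for 80–90%.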